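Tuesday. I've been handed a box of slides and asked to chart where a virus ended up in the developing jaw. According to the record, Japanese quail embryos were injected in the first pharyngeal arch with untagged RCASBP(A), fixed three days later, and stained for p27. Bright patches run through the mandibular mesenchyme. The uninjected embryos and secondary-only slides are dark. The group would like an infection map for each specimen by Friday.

Can I take p27 at face value? With ordinary chicken eggs I couldn't, because their subgroup E proviruses often make patchy Gag, and a few negative flockmates wouldn't settle it. I'd need a subgroup A envelope antiserum or gp85 probe.

But these are Japanese quail, which lack those chicken loci. The dark controls cover routine antibody background, so I have no reason to restain. I'll set the threshold from the uninjected sections, trace the p27-positive patches through each series, align the outlines to jaw landmarks, and report them as infected territory.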